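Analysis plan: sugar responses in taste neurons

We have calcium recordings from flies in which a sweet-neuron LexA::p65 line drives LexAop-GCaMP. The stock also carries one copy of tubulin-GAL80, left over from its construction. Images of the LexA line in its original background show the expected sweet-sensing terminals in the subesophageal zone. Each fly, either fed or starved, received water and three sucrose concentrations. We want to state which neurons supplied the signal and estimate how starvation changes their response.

These recordings arise when LexA::p65 binds LexAop sites and switches on GCaMP, whose fluorescence then rises with calcium. The recorded cells are therefore those of the LexA pattern.

GAL80 complicates a cell list when the activator carries the GAL4 activation domain. Repression then depends on how much of each protein a cell makes, and strongly driven cells may escape, so the exact pairing has to be imaged. Our activator uses the p65 domain, which GAL80 does not inhibit. We will use the established expression pattern without adjustment and analyse the recordings in the standard way.

1. Correct for motion and outline the terminals on the mean image, blind to feeding state.
2. Subtract background and calculate ΔF/F = (F − F0)/F0, where F0 is the mean before the stimulus.
3. Take the peak for each stimulus and average repeats within each fly.
4. Fit a mixed model with feeding state, concentration and their interaction as fixed effects and fly as a random effect.
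5. Report the starvation effect at each concentration with its 95% confidence interval.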